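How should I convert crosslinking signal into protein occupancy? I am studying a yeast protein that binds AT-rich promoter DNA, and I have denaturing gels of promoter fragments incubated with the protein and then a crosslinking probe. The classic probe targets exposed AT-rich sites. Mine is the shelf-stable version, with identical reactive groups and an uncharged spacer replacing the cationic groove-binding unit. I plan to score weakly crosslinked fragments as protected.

A recognition group can both attract a probe to one site and exclude it from others, so removing it can reverse the preference. Your probe might favor GC sites and barely touch bare AT-rich DNA, which would mimic protection. Evidence for such reversals is limited, so check directly. Run both probes without protein on matched AT-centered and GC-centered duplexes, below saturation, and compare their rankings by crosslinked fraction. Then compare each promoter fragment with its own protein-free lane. Estimate occupancy only where your probe clearly crosslinks the bare fragment.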